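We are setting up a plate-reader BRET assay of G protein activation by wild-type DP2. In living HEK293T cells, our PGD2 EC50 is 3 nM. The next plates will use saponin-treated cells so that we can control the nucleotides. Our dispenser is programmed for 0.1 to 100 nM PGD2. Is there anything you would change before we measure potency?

The saponin is what stands out, because DP2 is a prostanoid receptor. This family often loses affinity once cells are opened. The loss can appear even with unamplified conformation sensors in matched buffer, so it is more than a matter of weaker coupling.

For your G protein readout, prepare for an EC50 up to about 30 times higher, near 90 nM. Your present program would then stop around half-maximum.

1. Reprogram the dispenser for eight half-log doses from about 1 nM to 3 µM. These still bracket 3 nM if nothing changes.
2. Put intact cells on the same plate, and normalize each curve only after it levels off. Experience across laboratories is mixed, so this is your test of whether the loss occurs.
3. Titrate GTP, starting around 1 µM. Too little may stabilize receptor–G protein complexes and conceal weaker binding.
4. Subtract the response to GTP alone, and verify that apyrase abolishes signalling.
5. Review the raw BRET ratios for altered baselines or small amplitudes, then report the two EC50 values separately, each with its preparation.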